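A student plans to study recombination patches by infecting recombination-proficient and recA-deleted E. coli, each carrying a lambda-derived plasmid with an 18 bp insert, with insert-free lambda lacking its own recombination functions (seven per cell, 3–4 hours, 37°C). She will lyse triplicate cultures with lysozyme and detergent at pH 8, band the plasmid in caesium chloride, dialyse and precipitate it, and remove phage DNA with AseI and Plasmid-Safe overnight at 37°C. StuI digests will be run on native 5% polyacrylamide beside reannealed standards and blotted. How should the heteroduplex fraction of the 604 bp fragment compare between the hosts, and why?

What makes a band shift on this gel? When an insert-bearing strand pairs with an insert-free strand, the extra 18 bases bulge out and kink the duplex, slowing it relative to either homoduplex. The blot therefore reports strands of different parentage paired together, and the reannealed standards show us where the two possible forms run.

Could that pairing happen in the tube? We would need both parental duplexes to separate across the marker and exchange partners, often enough to rival a small recombination signal. But lysozyme and detergent at pH 8 don't melt DNA, and neither do neutral caesium chloride, ordinary dialysis and precipitation, or digestion at 37°C. We are tens of degrees below melting, with no alkaline step, and the strands of closed plasmid circles are interlinked. Banding and nuclease treatment also remove the phage partner before StuI opens the plasmid. Annealing during isolation should be negligible.

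Could something hide the signal? Mismatch repair acts poorly on loops this large, so they should largely survive. Leftover phage DNA would run as homoduplex and could inflate our denominator, but after that purification it is unlikely to erase a difference between hosts.

Now we take away recombination. Replication of either parent makes only homoduplexes, and the phage brings no Red system to anneal strands in place of RecA. With no strand exchange, we should see essentially only the unshifted fragment.

We therefore expect a small but clear heteroduplex fraction in the proficient host, comigrating with the standards, and much less in the recA deletion, probably at or near background. RecA, working mainly with RecBCD, is needed to pair an insert-free phage strand with the plasmid, so the difference can reasonably be read as patches formed inside cells.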